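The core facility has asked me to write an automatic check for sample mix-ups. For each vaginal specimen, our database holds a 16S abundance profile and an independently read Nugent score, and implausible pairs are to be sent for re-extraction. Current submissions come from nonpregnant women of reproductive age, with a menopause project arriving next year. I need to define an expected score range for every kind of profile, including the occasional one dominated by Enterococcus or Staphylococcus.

A hastily written rule, such as requiring a score of at least 4 whenever Lactobacillus reads are scarce, would flag correctly labeled specimens as swaps. It follows the point system, but Enterococcus- and Staphylococcus-dominated communities most frequently score 0–3. My lookup table has to reflect observed pairs.

First I'll map our taxon names onto VALENCIA's. The code will compare specimen proportions p against each centroid's proportions q, calculate θ = Σpq / (Σp² + Σq² − Σpq), and keep the best match. Poor or almost equal matches will come to me for review.

Each IV-C subtype gets its own entry. For C2 (Enterococcus) and C4 (Staphylococcus), I'll set 0–3 as expected. A higher score will prompt only another look at the slide, with rods and cocci noted separately, because the evidence is too limited for a rejection rule.

Before switching this on, I'll check the entries against our blinded scores, noting how many different women support each. The menopause project will need its own validation, as these expectations may not carry over.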